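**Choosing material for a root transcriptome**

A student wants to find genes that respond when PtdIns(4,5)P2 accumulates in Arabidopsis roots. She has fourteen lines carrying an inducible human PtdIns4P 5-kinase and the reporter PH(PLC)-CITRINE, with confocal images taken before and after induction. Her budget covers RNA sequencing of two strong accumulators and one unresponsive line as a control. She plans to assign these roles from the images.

Assign the roles by lipid measurement. PH(PLC)-CITRINE can remain cytosolic through a massive PtdIns(4,5)P2 increase, so her "unresponsive" control could be a strong accumulator. Label all fourteen lines and their parent with ³²P-orthophosphate, with and without inducer, in triplicate. Separate the lipids by thin-layer chromatography and quantify them. Sequence lines whose PtdInsP2 fraction and PtdInsP2/PtdInsP ratio rise reproducibly beyond the parent's response, and pick a control with parent-like lipids. Loss of the PtdIns4P sensor PH(FAPP1) from the plasma membrane adds support. Because PtdInsP also falls, expression changes may reflect either lipid.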